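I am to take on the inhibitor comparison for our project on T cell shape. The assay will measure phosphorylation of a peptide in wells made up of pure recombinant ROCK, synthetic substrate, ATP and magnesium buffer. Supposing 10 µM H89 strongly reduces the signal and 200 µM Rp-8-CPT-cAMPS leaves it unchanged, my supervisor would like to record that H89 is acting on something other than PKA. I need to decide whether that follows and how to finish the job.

My first thought is that this split between the drugs can mislead. In CEM T cells at high CXCL12, H89 blocks deformation and centrosomal actin loss while Rp-8-CPT-cAMPS does not, even though PKA contributes. There I would keep the antagonist at 200 µM, use three- to fourfold less chemokine and look for partial inhibition from each treatment's own resting level.

But that concern requires PKA to be present, and these wells hold only ROCK, peptide, ATP and buffer. The antagonist has no PKA to act on, and neither does H89. Whatever H89 does to the signal must be independent of PKA. It is also a known ROCK inhibitor, so the ordinary reading makes sense, and I have no stimulus to weaken.

I'll run this as a routine kinase assay.

1. I'll choose an enzyme amount and reaction time that keep product formation linear, so that the signal reflects the rate.

2. I'll fix and record the ATP concentration, because H89 competes with ATP and its apparent potency depends on that value.

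3. I'll prepare replicate wells with vehicle, an H89 dilution series that includes 10 µM, and 200 µM Rp-8-CPT-cAMPS, matching the solvent throughout.

4. I'll include enzyme-free blanks for background and Y-27632 as a positive control for ROCK inhibition.

5. I'll add H89 to some completed vehicle reactions just before detection, to distinguish enzyme inhibition from interference with the readout.

6. I'll calculate percent activity as 100 × (sample − blank) / (vehicle − blank), then fit the H89 series to obtain an IC50.

If H89 lowers the signal, I'll record the effect as off-target, just as my supervisor proposes. With clean detection controls, I'll report it as direct ROCK inhibition and give the IC50 alongside the ATP concentration.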